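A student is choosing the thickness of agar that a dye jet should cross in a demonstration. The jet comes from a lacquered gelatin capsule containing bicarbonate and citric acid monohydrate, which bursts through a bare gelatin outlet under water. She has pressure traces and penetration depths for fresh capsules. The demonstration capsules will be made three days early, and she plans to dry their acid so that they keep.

1. Why not dry the acid and reuse the existing depths, as usual?

The acid's water helps generate gas. Without it, pressure rises slowly while the wet outlet apparently weakens. Burst pressure can fall by over half, so those depths would overestimate penetration.

2. What should she do instead?

She should leave the acid undried, then assemble and foil-seal at 15–19% relative humidity. If drying is unavoidable, the outlet needs enteric protection while pressure builds in acid.

3. When can she choose the thickness?

Evidence is limited, so she should first fire stored capsules into agar.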